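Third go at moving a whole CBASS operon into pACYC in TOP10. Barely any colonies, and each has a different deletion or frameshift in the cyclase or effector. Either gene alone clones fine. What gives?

The operon is almost certainly switching on and killing the cells. Together, the cyclase makes its signal and activates the effector, so you only recover clones in which one is broken. The likely reasons, in order, are these:

- Expression is too high. Even pACYC has 10 to 15 copies, and read-through from the cat or tet promoter can add to the native one. Flank the insert with terminators, or use a tight arabinose or rhamnose promoter.
- A regulator is missing. Some CBASS operons are restrained by neighbouring genes such as capW or capH, so check the source locus and include any you left out.
- Something in TOP10 triggers the cyclase, or an inhibitor from the native host is absent. In that case, you may need another E. coli strain or a host closer to the source.

Before a fourth go in TOP10, transform the assembly directly into a strain known to maintain the active operon. If none is known, compare a few, including your assay strain, since tolerance is hard to predict.

I'd also put it under pBAD on a p15A or pSC101 backbone, with 0.2 to 0.5% glucose in the recovery medium, plates and cultures, and grow at 30 °C. Build a catalytically dead cyclase version alongside. If only that one clones intact, you've confirmed that signalling is responsible, and you have your negative control for phage assays.

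Pick the small, late colonies too, and sequence the whole plasmid. If it still fails, go to a single-copy BAC, or split the cyclase and effector across compatible plasmids and induce only for the experiment.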